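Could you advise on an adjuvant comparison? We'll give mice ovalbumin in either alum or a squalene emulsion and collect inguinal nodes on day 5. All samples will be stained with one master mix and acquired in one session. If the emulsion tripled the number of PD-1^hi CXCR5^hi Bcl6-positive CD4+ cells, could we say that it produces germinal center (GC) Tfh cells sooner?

Most people would ask about batch effects, but your shared stain and session cover that. My concern is that a signature of mature cells is being read very early, when other stages may display it too. A surface sort that purifies glial progenitors from spinal cord yields mostly neurons from embryonic dorsal forebrain, because the new sample contains different cells with matching markers.

Your day 5 node could be such a sample. Greater early expansion would then be mistaken for faster GC-Tfh development, so you could claim only more cells in the gate.

In influenza-draining nodes, that gate can fill before there are any GCs. Its cells are Bcl6-positive, but only at the level of intermediate PD-1+ CXCR5+ cells, well short of mature GC-Tfh. This isn't seen consistently across labs, so check both adjuvants. Add harvests around days 8 and 14, record Bcl6 mean intensity, count GC B cells and image GL7+ IgD-negative areas. Claim earlier GC-Tfh only if the emulsion group is first to show both GCs and Bcl6 clearly above the intermediate level.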